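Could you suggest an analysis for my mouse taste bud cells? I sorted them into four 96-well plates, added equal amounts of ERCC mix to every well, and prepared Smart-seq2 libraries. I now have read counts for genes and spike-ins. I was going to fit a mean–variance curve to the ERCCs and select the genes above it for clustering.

Go ahead with your fit. Spike-in curves can overstate noise in droplet UMI data, where endogenous technical noise appears nearly Poisson after accounting for depth, although labs' findings differ. Your Smart-seq2 reads have no UMIs, so amplification noise remains, and a Poisson baseline would be too low.

Normalise with size factors, fit variance = aμ + φμ² to the ERCCs, where μ is the mean count, and rank genes by observed over fitted variance. Check that the spike-ins span your genes' expression range and follow the curve on every plate.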